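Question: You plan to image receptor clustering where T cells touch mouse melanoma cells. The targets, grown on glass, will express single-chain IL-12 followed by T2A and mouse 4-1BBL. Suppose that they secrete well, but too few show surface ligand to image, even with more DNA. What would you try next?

Model answer: Two proteins with different destinations are being made from one reading frame. In that setting, abundant translation need not mean correct delivery, as targeting of the leading protein may interfere with the trailing one. Here secreted IL-12 leads and the type II ligand trails, an order that almost abolishes display of 4-1BBL. Faulty insertion by a ribosome already docked for secretion is a possible, unproven reason. Blaming delivery would mean more rounds of transfection with the same unsuitable construct.

I would swap the genes so that the membrane protein comes first, accepting the T2A remnant on its outer end. The ligand goes immediately after the Kozak sequence, keeps its signal anchor, and loses its stop codon. T2A and IL-12, with its p40 signal peptide, follow. Before booking the microscope, I would check intact cells by flow cytometry and the medium by ELISA at 48 hours.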